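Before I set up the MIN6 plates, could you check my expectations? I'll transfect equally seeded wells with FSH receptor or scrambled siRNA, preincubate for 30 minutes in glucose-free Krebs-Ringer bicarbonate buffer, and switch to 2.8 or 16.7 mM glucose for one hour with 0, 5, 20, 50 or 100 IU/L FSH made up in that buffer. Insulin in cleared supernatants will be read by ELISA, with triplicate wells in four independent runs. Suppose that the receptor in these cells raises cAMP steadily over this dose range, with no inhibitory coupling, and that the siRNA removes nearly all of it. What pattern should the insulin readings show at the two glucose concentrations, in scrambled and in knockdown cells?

Scrambled cells should release progressively more insulin with increasing FSH at 16.7 mM glucose, while staying near basal at 2.8 mM. Knockdown cells should keep their glucose response but be nearly flat across FSH doses, matching scrambled cells without FSH.

That follows because cAMP, through PKA and Epac2, amplifies exocytosis once glucose has triggered calcium entry, and low glucose provides little trigger. Could the top doses change viability instead? That would take substantial death or growth within one hour, which is implausible at these hormone concentrations in equally seeded wells. Leakage from damaged cells would also show at 2.8 mM. I'd read the rise as receptor-dependent potentiation of secretion.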